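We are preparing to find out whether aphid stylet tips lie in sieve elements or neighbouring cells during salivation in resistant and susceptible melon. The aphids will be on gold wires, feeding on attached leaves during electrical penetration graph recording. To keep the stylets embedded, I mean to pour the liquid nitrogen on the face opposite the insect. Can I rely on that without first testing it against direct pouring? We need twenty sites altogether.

Yes, go ahead without that comparison. This is the system in which the procedure gives usable samples, and it has done so in both resistant and susceptible melon, though that doesn't cover every line. Pouring on the insect reportedly loses the stylets more often.

Do allow for many empty leaves. Retention is put at roughly a third to a half even with your approach, so twenty sites require 40 to 60 freezes at minimum, before any are spoiled in dissection.

Mount the leaf and wire on a shared holder, and swing the aphid to the underside before freezing. Pump the nitrogen down for several minutes until it solidifies, vent it so that it melts, and pour over the top within about 15 seconds. Follow with powdered dry ice. Process leaves that have shed their aphid too, as they may still hold stylets. Substitute in 95% ethanol for two days or longer at −78.5 °C and a day or longer at −20 °C, warm gradually, and search the feeding side by transmitted light.

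Schedule about 75 opposite-face freezes, and stop when you have twenty good sites.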